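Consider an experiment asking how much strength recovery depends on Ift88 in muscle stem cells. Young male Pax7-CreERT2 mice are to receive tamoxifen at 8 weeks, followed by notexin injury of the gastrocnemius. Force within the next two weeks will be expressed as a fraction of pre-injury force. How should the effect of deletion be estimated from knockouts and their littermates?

Let W, H and K be mean recovery with two, one and zero Ift88 copies. The desired effect is W − K. A control group containing a fraction p of heterozygotes averages (1 − p)W + pH, giving:

Apparent effect = (W − K) − p(W − H).

Convention assumes H = W. Here, however, one copy leaves both ciliation and recovery intermediate, so W > H > K. Any positive p therefore shrinks the effect, however many mice are used. Set p to zero by using tamoxifen-treated, Cre-positive +/+ littermates, and estimate H separately.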